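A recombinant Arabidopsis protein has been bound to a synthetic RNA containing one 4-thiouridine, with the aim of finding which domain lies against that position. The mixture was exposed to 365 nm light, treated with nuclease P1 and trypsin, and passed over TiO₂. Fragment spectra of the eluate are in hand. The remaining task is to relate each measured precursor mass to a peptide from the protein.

The telling detail is P1 digestion followed by TiO₂, a combination after which a lone crosslinked nucleotide can carry two phosphates more often than one. The mass model must therefore leave the phosphate count open.

Start with a peptide of neutral mass P. Joining it to 4-thiouridine with loss of H₂S contributes 226.0590 Da for the nucleoside. Each phosphate contributes a further 79.9663 Da, giving:

M = P + 226.0590 + 79.9663n.

P1's specificity predicts n = 1, a shift of 306.0253 Da. Setting n = 2 gives 385.9916 Da, possibly through decay of a dinucleotide, although that is unproven. Search both shifts as cleavable modifications at any residue. Fixing n at 1 leaves the heavier precursors without a correct candidate, even if whole dinucleotides are offered.

The equation is blind to phosphate position. Establish that from several fragments with unphosphorylated serine, threonine and tyrosine, and from survival of the adduct under lambda phosphatase conditions that strip a control phosphopeptide. Evidence that n = 2 prevails is limited, so measure its share in this reconstituted system.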